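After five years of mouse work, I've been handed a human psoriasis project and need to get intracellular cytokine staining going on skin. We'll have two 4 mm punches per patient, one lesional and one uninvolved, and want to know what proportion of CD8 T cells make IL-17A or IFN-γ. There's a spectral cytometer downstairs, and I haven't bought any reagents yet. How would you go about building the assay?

I'd use a short digestion followed by PMA/ionomycin, and optimise on surplus surgical skin first. Yield is the constraint, as uninvolved punches may give only tens to hundreds of CD8s.

1. Trim fat, mince and digest in 1 mg/ml collagenase IV with 50 µg/ml DNase I for two to three hours at 37°C, shaking, then filter. Avoid dispase, which can strip CD4 and CD8, and check your clones on enzyme-treated PBMCs.
2. Stimulate for four hours with 50 ng/ml PMA, 1 µg/ml ionomycin and 5 µg/ml brefeldin A.
3. Stain with fixable viability dye, Fc block, then add CD45, CD4, CD8, TCRγδ and CD103. Expect stimulation to lower human CD4 markedly. If you add CD14, give it its own channel, since some skin CD8s can carry it and a dump would lose them. How common they are is uncertain and may vary between labs, so check your singlet CD8s against a fluorescence-minus-one control.
4. Use a formaldehyde/saponin kit, then stain for CD3, which internalises, plus IL-17A on PE and IFN-γ on APC.
5. Acquire everything. Include identically processed unstained skin for autofluorescence extraction, and fix your single-stain references too.
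6. Set cytokine gates with an unstimulated lesional aliquot, and run stimulated PBMCs as a positive control. Keep the uninvolved sample whole.

Report IL-17A, IFN-γ and double producers with event counts, flagging samples below about 100 CD8s. If yields are poor, try overnight digestion with less collagenase. Explant crawl-out culture is the fallback, though it can skew subsets and cytokine profiles.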